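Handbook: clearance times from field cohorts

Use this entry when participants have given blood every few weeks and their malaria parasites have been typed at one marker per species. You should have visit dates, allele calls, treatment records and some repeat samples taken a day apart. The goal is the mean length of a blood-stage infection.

At one marker, an unbroken vivax infection can look exactly like a chain of relapses. Fitted models tend to choose the chain, understating both infection length and the wait until relapse.

1. Set the detectability prior from the next-day repeats, because true carriage rarely changes overnight.
2. Fit acquisition, Weibull durations and vivax relapse and liver clearance by MCMC. Include treatment and prophylaxis so that drug effects are not read as natural clearance.
3. Simulate each species with varied shapes, detectabilities, relapse rates where relevant, and durations up to severalfold longer. Refit with the same priors. This step matters most, because credible intervals cannot reveal the bias.
4. Count consecutive positives and refit without relapses. Isolated positives and a similarly short estimate support brief infections, though missed detections also break runs.
5. Refit using every second visit to expose dependence on the schedule.
6. Label the vivax mean a probable lower bound unless step 3 recovers long durations, since the truth may be far greater. Apply no fixed multiplier, because the shortfall depends on the design and model.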